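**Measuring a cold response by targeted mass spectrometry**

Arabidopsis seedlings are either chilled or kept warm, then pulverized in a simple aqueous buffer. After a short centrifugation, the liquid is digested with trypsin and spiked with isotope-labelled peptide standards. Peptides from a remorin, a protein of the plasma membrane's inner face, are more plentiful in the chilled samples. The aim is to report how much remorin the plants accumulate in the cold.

Peptide standards cannot account for protein discarded before digestion. In detergent-free extracts, low-speed centrifugation already fractionates membranes, so reduced pelleting after chilling would look like accumulation.

Measure the total by heating uncleared powder in SDS and removing the detergent before digestion. In parallel, spin the usual extract, bring the pellet up to the supernatant's volume, and process equal volumes identically. Calculate the sedimented share as pellet/(pellet + supernatant) for each temperature. Report accumulation only if the total rises. A steady total with a smaller sedimented share indicates redistribution.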